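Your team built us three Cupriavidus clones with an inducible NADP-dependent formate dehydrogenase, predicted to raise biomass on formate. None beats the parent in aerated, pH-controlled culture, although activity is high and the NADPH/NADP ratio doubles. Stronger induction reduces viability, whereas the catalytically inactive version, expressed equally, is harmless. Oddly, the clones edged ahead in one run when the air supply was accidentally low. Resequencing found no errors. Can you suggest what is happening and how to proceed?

The doubled ratio and harmless inactive protein point to redox imbalance and argue against expression burden. I suspect oxidative stress is hiding the benefit. Formate inhibits respiration, generating reactive oxygen species (ROS), and surplus NADPH can add more, which fits the lost viability and low-air advantage. However, extra NADPH lowers ROS in some microbes, so check this in your clones.

Alternatively, our prediction targeted the wrong limitation. The Calvin cycle in Cupriavidus mainly consumes NADH and ATP, and diverting formate to NADPH competes with supplying both. Oxygen limitation promotes PHB synthesis, which consumes NADPH, so the extra biomass could have been storage polymer. Lower airflow also strips less CO2, which could help carbon fixation, and a single run may simply be chance.

I suggest proceeding in this order:

1. Grow the parent and clones with and without a radical scavenger, starting with 10 mg/L butylated hydroxytoluene and solvent-matched controls. Measure ROS with dichlorofluorescin diacetate. Look for elevated ROS in the clones and a lead over the parent only when both are protected. Equal improvement means general stress relief, and persistently high ROS leaves the test inconclusive.
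2. Repeat the accident deliberately. Compare the parent, an active clone and the inactive control in triplicate at about 30% and 2 to 5% dissolved oxygen, holding total gas flow and inlet CO2 constant. If low oxygen does nothing, test reduced airflow or added CO2 at high oxygen.
3. Measure dry weight per formate consumed, PHB, protein and both cofactor ratios. A gain that remains after subtracting PHB is a real growth benefit. Any pellets saved from the low-air run would give the quickest first answer.
4. Reduce induction. Try none, then roughly 3%, 10% and 30% of the present inducer dose, following activity and viable counts. A formate-limited chemostat at about 0.05 per hour will resolve small yield differences best.
5. Provide an NADPH outlet. Modest expression of the E. coli soluble transhydrogenase SthA should pass the surplus to NAD. Restored viability would strongly support redox imbalance, although yield may only return to the parent's level.

If protection reveals a gain, we should co-express superoxide dismutase or glutathione reductase, rechecking ROS because combinations can backfire. If low oxygen or weak induction gives a reproducible gain beyond PHB, we should optimise around that condition. If nothing helps even with ROS low, I would keep these clones as hosts for PHB or another NADPH-demanding product, and pursue biomass through a less ATP-expensive assimilation route, such as the reductive glycine pathway, which is a substantially larger project.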